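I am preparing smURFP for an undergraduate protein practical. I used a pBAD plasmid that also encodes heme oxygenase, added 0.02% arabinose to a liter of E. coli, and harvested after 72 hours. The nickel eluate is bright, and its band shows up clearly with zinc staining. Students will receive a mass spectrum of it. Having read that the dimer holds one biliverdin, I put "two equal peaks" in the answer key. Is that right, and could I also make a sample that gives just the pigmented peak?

Change the key. At that induction, expect something like four empty chains for every loaded one. The main peak will be apoprotein, with a small holoprotein peak about 583 Da above it.

There is no fixed ratio of one per dimer. Each subunit can take biliverdin, and how many do depends heavily on expression level. The likely reason is that strongly induced cells cannot make pigment fast enough, even over three days with the oxygenase present. Your bright eluate and zinc signal establish attachment without telling you what share of chains is involved.

You can get close to a single peak as follows.

1. Repeat the culture at 0.002% arabinose alongside your present condition. This matters most, and should load the large majority of chains. Weigh that against the amount of protein recovered.
2. Submit both samples for intact-protein LC-MS under denaturing conditions. Ask for a summing window that covers both forms, since a narrow one can favor either.
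3. From the deconvoluted intensities, work out f = holo/(apo + holo), which treats their ionization as similar. Chromophores per dimer average 2f. Your students can show that any f over one half requires doubly occupied dimers.
4. Give the low-arabinose protein a tenfold molar excess of pigment. Use 40 µM protein and 400 µM biliverdin in PBS with 10% fetal bovine serum, and shake at 37 °C for 24 hours.
5. Pass it over nickel resin again to clear the serum and free biliverdin, then collect another spectrum. Very little apo should remain. Confirm that pigment absorbance relative to total protein has increased.

Write the final key from your actual spectra, because these proportions have little replication behind them and may shift with strain. It is not established that step 4 saturates a poorly loaded batch, and added pigment may not help variants that cannot attach it, such as monomeric smURFP.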